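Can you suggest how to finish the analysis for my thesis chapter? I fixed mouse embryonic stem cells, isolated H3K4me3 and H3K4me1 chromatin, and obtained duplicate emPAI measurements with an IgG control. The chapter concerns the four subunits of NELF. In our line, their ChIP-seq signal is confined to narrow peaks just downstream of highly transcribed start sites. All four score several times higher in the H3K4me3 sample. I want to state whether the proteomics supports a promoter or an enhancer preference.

A protein appears in such a dataset because it was crosslinked to a fragment bearing the targeted histone mark. Its two scores therefore reflect the marks over its whole occupied area. Trouble arises when that area is a broad domain around a weakly active promoter, as with Polycomb. Both marks are then low, the scores nearly tie, and PRC2 can be called an enhancer binder by mistake.

Your NELF signal is restricted to narrow peaks at strongly transcribed genes. Those fragments come from chromatin rich in H3K4me3, and there is no broad repressed domain to even out the scores. The standard comparison is appropriate here.

Take the mean of the duplicates for each subunit and confirm that it is at least fivefold above IgG. Then assign promoter preference where H3K4me3 is higher, and list the H3K4me3/H3K4me1 ratio alongside. With the severalfold margins you describe, every subunit passing the control filter receives a promoter call and needs no special flag. You can write that the proteomics supports promoter preference, in agreement with your ChIP-seq.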